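To compare genes for making bioplastic, researchers express them briefly in leaves and measure the polymer. Harvesting at three to five days, when fluorescent reporters shine brightest, can make good constructs look useless. The polymer probably just takes longer to accumulate.

Neuroscientists face a similar difficulty with prion-infected brain slices. Tissue that overproduces prion protein deteriorates quickly, and a schedule adapted from it ends weeks before normal tissue loses neurons. In both fields, a borrowed calendar turns "not yet" into "never."

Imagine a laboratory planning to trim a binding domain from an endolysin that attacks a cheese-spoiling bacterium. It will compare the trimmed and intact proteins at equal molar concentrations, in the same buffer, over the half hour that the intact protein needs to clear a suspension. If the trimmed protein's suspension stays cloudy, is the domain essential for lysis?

Once again, the speedy member of a pair decides when everyone stops looking. The intact protein is the bright reporter or the fast tissue, and a domain that only hastens lysis might be declared essential. Cloudiness would establish only that little happened in half an hour at that dose.

Mutants of a pneumococcal endolysin can idle for an hour and then catch up in killing. Whether this protein does so must be tested. The laboratory should record turbidity for at least three hours beside enzyme-free cells, and continue while any curve is falling. A late decline beyond the control's would show that the domain is dispensable. Lag and maximal rate should then be reported separately, to show what trimming costs.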